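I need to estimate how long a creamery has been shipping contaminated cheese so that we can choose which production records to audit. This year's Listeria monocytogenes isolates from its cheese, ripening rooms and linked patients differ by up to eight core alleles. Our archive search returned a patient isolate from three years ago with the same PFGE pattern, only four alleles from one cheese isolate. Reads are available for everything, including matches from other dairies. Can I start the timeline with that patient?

Establish that the archived isolate belongs to the creamery's clade before extending the timeline. Unconnected producers can share a lineage, so an unrelated isolate may be nearer than true members are to each other, fooling cutoffs and UPGMA. Apply neighbor joining, which tolerates uneven rates, to assembly-based allele calls, including the other dairies and an outgroup for rooting. See whether the old isolate falls within the clade of creamery isolates and linked patients, with unrelated dairies outside. Move the start date back only if whole-genome SNPs or whole-genome MLST confirm that placement and exposure evidence fits.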